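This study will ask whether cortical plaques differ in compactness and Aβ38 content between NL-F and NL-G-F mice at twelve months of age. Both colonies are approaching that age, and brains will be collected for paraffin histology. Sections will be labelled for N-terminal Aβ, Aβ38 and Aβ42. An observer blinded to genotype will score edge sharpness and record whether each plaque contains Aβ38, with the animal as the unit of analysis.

Primary scoring will use Bouin's-fixed tissue, because paraformaldehyde followed by formic acid can blur NL-G-F plaques and conceal NL-F Aβ38, mimicking a genotype difference. Immediately after PBS perfusion, brains will spend one day in saturated aqueous picric acid (explosive if dried), 37% formaldehyde and glacial acetic acid at 15:5:1. Dewaxed sections will receive 98% formic acid for four minutes. Since the supporting evidence is qualitative, a few mice per line will contribute one paraformaldehyde-fixed hemisphere for comparison under identical imaging. Features that vary with fixative will not be attributed to genotype.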